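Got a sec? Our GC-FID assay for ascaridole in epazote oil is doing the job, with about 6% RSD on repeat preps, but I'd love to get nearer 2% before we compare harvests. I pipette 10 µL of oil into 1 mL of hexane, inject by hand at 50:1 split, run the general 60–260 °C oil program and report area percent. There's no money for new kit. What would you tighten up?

I'd go after inlet temperature first. Ascaridole rearranges to isoascaridole on heating, and manual injection varies how much heat it sees. Area percent largely cancels errors in pipetted and injected volume, so your 10 µL step is unlikely to be the main problem.

Before changing anything, inject one vial six times. If that gives nearly 6%, the scatter is in the GC or the integration. If isoascaridole rises as ascaridole falls and their sum is steadier, it's thermal conversion. If the vial repeats well, look at the preps: mix the oil at room temperature, avoid any water droplets and make fresh dilutions in capped vials away from light.

Try the inlet at 200, 175 and 150 °C, and keep the lowest setting that gives sharp peaks and repeatable areas for the late components. Use a clean, deactivated split liner with minimal deactivated wool. Inject 1 µL with the same quick rhythm each time, with a little hexane and an air gap behind the sample to flush the needle. The oven program can stay, unless a raised baseline between the two isomers shows conversion on the column. In that case, slow the ramp so that ascaridole elutes cooler.

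Next, fix the integration threshold and use the same peak list throughout, since small peaks dropping in and out change your denominator. If ascaridole fronts, dilute another two to five times.

If you're still above 2%, weigh about 100 mg of oil and add 10 mL of hexane containing an internal standard, such as 2 mg/mL tetradecane or another well resolved alkane from your shelf. The area ratio per milligram of oil is also better for comparing harvests, because it doesn't depend on the other peaks.

Confirm with six fresh preps, then run the harvests in duplicate and in random order, with a pooled oil every six injections. Include separate distillations from each harvest, as they may well vary more than the assay does.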